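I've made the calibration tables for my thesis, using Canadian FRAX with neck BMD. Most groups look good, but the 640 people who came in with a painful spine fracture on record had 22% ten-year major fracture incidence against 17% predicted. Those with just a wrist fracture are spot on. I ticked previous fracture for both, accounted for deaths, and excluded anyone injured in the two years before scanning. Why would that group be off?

Most likely you have found a real limitation of FRAX. Its previous fracture box applies one average effect regardless of site, and a clinical vertebral fracture predicts further fractures, especially vertebral ones, more strongly than a wrist fracture does, even years later. For clinical vertebral fractures over two years old, multiply the major fracture probability from Canadian FRAX with BMD by 1.3. That takes your 17% to about 22%. The 95% interval around your observed 22% is roughly 19 to 25% (wider with censoring), so chance is unlikely.

Three other things could contribute, in the order I'd suspect them:

- The spine group may have more previous fractures per person, which FRAX also ignores. Split both groups into one versus two or more. An excess among people with a single vertebral fracture points to site itself. Two or more fractures also call for 1.3, but apply it only once per person.
- Old vertebral fractures may be counted as new when their codes reappear at later visits or imaging. Review 30 to 50 of these events against radiology reports, and require a new level or definite further collapse. Your excess is only about 32 people, so modest miscounting matters.
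- Spine BMD may be lower than neck BMD suggests. Excluding fractured and degenerate vertebrae, adjust the probability by a tenth of its value per rounded T-score difference and see whether the gap narrows.

The quickest check is to split outcomes by site. If hip, humerus and forearm fractures are also more common than in the wrist group after adjusting for FRAX, recoding cannot be the whole explanation. A purely vertebral excess could be real or miscounted, and needs the record review. If you can't get reports, repeat the analysis without vertebral codes from the first year, or with hospitalized events only, applying the same rule to both groups.

For the thesis, keep unadjusted FRAX as the primary analysis and report calibration by prior fracture site and number with confidence intervals. The multiplier may not suit every population, particularly men, so add it as a secondary analysis and check that observed to predicted ratios come close to one. Report treatment use too, since this group was probably treated more often, which would make the untreated gap larger than the one you see.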